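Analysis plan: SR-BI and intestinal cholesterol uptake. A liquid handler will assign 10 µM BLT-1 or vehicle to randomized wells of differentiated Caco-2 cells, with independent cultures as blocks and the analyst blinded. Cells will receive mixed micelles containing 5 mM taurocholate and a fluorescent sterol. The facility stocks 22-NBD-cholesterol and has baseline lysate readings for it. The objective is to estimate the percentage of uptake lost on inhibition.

A quick analysis of NBD readings would wrongly dismiss SR-BI, perhaps with a convincingly narrow confidence interval. Under these conditions, BLT-1 is expected to spare that probe while removing over 60% of 21-methylpyrenyl-cholesterol uptake. Neither blocking nor replication corrects this.

**Tracer qualification.** The pyrene probe will supply the primary endpoint, provided its three-hour uptake at 5 µM rises steeply between lipid mixtures containing 2 and 5 mM taurocholate. Because findings vary across laboratories, a local BLT-1 pilot will include both probes. The responsive tracer's effect and variance will determine the number of blocks.

**Estimate.** Each block will contribute 100 × (1 − inhibited/vehicle), calculated from lysate-calibrated uptake. We will report the mean and confidence interval.

**Interpretation.** A pyrene-only decrease supports specificity. Decreases in both will prompt retesting without SR-BI. If neither decreases, we will verify inhibitor activity and receptor expression.

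**Comparator.** NBD will be called passive only after carrier, ezetimibe and SR-BI or NPC1L1 knockdown checks, since high-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can reduce its uptake.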